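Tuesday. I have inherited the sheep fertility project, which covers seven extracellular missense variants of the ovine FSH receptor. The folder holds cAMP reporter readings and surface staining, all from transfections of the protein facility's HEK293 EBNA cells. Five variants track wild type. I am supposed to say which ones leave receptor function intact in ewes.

These readings arise after a cell has folded and exported the receptor, so they reflect the cell too. A production line might rescue a variant that fails in the ovary, flattering both measurements. Evidence for that is slim and from another receptor, so I should check.

I'll rerun the five in granulosa cells and an unrelated non-production line, matching constructs, readout and timing. Each needs wild type, empty vector, benign and defective controls, ideally including a mild folding mutant that must fail. I'll write "intact" only for variants that pass in both.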